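Cloning amplified transcripts is meant to reveal which sequence a plant gene expresses. When duplicated first exons yield two transcripts, one may amplify better, probably because of its untranslated leader. The lesser form can then dominate the clones, and repeating the reaction repeats the error.

Assembling short unpaired reads is meant to reconstruct a bacterial genome. Yet a nearly full-length draft can lack many of its transfer RNA genes, which sit in repeats that the reads cannot span. The mechanisms differ, but each method consistently shortchanges particular sequences.

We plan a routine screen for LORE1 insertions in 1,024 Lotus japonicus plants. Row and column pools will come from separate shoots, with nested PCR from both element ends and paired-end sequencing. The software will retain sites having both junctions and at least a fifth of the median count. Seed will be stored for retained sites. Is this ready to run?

The plan applies one yardstick to many sequences after selective copying. Poorly recovered members will fail it even when plentiful, and extra sequencing preserves their disadvantage.

| Role | Transcripts | Draft genome | This screen |
|---|---|---|---|
| Selective step | Amplification | Assembly | Nested PCR |
| Victim | Poorly copied form | Repeated genes | Weak junction |
| False verdict | Minor transcript | Gene absent | Insertion spurious |

The filter may therefore throw away useful seed, and needs changing. In maize Mutator screens, junction recovery is extremely uneven, probably because repeats and flanks vary, and roughly a quarter of sites show one end. Each insertion's yield still reproduces across pools.

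Whether LORE1 behaves alike needs checking, so measure end bias among two-axis sites and plot their row against column counts. Drop both requirements, sum the ends, and set a floor from unrelated pools. Retain sites exceeding it in one row and one column, then test inheritance, including faint and one-ended calls.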